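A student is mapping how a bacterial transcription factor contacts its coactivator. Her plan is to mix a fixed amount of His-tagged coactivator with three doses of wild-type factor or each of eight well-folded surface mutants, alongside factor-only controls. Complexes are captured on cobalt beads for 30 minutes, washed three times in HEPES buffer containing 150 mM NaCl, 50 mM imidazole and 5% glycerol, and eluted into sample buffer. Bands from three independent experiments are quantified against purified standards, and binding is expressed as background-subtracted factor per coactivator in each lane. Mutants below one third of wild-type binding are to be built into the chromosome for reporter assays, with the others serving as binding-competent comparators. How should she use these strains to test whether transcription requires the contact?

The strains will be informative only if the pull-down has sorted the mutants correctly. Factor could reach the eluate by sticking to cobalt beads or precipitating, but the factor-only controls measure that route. Coactivator can also leave the beads, since 50 mM imidazole is fairly stringent for cobalt. Dividing by what remains assumes that free and complexed coactivator leave equally readily. Does anything in her design establish that? She has no lane with coactivator alone, and a bound partner might expose the tag or bring several tags together. If so, good binders would get larger denominators, shrinking the apparent defects and letting impaired mutants pass as binding-competent.

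I cannot tell whether this pair behaves that way, so she should add the missing lane and compare coactivator recovery across doses and variants before choosing alleles. Random scatter would justify her ratios. A consistent trend would mean sorting instead on background-subtracted factor from the fixed input, with coactivator recovery shown alongside.

With the classes settled, she should assay the chromosomal mutants beside wild type and blot the same cultures for the factor. Reporter activity that falls with binding, despite normal protein levels, would support a need for the contact.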